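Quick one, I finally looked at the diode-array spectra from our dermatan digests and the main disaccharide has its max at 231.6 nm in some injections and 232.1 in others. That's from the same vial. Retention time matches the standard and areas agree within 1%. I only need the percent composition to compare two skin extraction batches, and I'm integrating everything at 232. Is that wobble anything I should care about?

No, that's normal, so keep integrating at 232 nm. The unsaturated uronic acid has a broad absorption band, and tiny differences in noise or background subtraction can move the reported maximum by half a nanometer, which is less than the diode spacing on many detectors. The band is nearly flat at the top, so the effect on area is negligible. Your matching retention time and areas within 1% are the checks that matter.

Use the same bandwidth, reference setting and integration rules for both batches, and divide each disaccharide's area by the total disaccharide area. They share the same chromophore, so area percent is a good approximation to mole percent.

If the batches differ by only a point or two, compare that gap with the spread from two or three separate digests of each, since repeat injections don't capture digestion variability.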